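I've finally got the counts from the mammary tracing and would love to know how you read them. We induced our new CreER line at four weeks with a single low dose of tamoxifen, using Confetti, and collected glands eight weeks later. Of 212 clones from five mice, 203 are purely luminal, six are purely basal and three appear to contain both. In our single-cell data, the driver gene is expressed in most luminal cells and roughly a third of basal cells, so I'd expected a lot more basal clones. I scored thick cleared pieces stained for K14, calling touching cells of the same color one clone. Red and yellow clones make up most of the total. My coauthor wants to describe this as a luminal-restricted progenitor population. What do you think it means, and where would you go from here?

Your data support luminal restriction of the luminal cells you labeled, but they don't show that the whole driver-expressing population is restricted. The six basal clones suggest you also hit some basal cells that stayed basal, which fits the usual picture of unipotent lineages in puberty. "Progenitor" also needs evidence of expansion, so plot clone sizes for each mouse.

The basal shortage most likely reflects biased recombination. Low-dose tamoxifen favors cells with the most CreER, and detecting a transcript in a third of basal cells says little about its level. Compare expression between the compartments, checking that the basal signal isn't ambient RNA or doublets. Thin basal cells are also easy to miss in thick tissue, and if Confetti is dim in them, you'd undercount them in all five mice. Less likely, they were labeled and then lost.

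I wouldn't read the three mixed clones as bipotency. With red and yellow dominating, independent neighbors will sometimes share a color. Reimage them at high resolution with fine z steps, checking that the K14 and reporter really occupy the same cell. Then count how often differently colored luminal and basal patches touch. With two equally common colors, you'd expect about as many same-color contacts by chance. Also, luminal clones get interspersed with unlabeled cells during duct elongation, so your touching rule may split one clone into several and inflate the luminal count.

Next, I'd give the same dose at four weeks and collect three or four mice after two to three days, staining for K8 and K14. Include oil-only controls, with some kept to twelve weeks to measure leak. If basal cells are already just a few percent of labeling events, the bias is in induction or detection. If they start much higher, look at basal loss or luminal fragmentation. Flow cytometry on the opposite glands checks your imaging, and a higher-dose group tests whether basal cells can recombine and show up clearly. If they stay scarce, check that your imaging picks them up in K5-CreER; Confetti glands, and repeat your original induction with another reporter, such as Ai14, before blaming the driver.

For now, I'd write that, with Confetti at this dose, the line "predominantly labels luminal cells that remain lineage restricted over an eight-week chase."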